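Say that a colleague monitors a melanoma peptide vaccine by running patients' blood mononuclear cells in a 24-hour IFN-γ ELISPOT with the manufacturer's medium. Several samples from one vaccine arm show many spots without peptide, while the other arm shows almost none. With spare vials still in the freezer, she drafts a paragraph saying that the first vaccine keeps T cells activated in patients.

The paragraph is premature. In mouse splenocytes, kit medium can give high background confined to one immunization group, so a clean second arm cannot settle this. That effect is unconfirmed in human cells, but warrants a check. She should culture samples from both arms for 24 hours in kit medium and in serum-free base RPMI, each with and without peptide. If RPMI alone removes the background and preserves the peptide response, she should assay both arms in it and rewrite the paragraph to say that the spots depended on the medium.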